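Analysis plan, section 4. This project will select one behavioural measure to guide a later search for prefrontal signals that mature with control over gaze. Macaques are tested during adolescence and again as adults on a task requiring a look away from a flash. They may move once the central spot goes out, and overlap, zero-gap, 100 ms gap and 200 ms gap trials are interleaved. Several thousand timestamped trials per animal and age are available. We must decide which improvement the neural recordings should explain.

Each response arises from a movement plan that may be under way before the flash is seen. The earliest saccades are therefore guesses, those about 100 ms after the flash are drawn toward it, and late ones fail mainly through lapses. Session accuracy weights these outcomes by the animal's timing and could send us looking for the wrong neural signal.

We will retain fast trials, pool conditions and subtract flash onset from saccade onset. For each animal and age, we will plot correct / (correct + errors) against that interval in sliding 20 ms bins. We will fit the maximum of a sigmoid falling from 0.5 and a rising sigmoid, and bootstrap trials for intervals.

If adults reach 75% correct earlier, recordings will target how quickly goal signals emerge. A shallower dip would direct us to the early visual response. A higher plateau, measured where each age levels off, would direct us to rule maintenance.

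Because evidence across laboratories is mixed, we will first verify dense sampling at 70–170 ms, agreement among animals and stable training.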